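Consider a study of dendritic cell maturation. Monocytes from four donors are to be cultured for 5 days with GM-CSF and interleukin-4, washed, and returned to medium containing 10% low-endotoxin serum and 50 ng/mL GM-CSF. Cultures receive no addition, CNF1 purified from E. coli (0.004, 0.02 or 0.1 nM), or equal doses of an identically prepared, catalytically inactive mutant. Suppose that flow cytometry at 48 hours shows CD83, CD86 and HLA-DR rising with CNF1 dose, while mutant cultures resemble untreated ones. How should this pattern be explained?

A protein purified from E. coli may carry lipopolysaccharide, which raises these same three markers and would increase along with the protein dose. For that to explain the pattern, however, the active preparation would need to contain a stimulating amount that the mutant preparation lacks. The two were made identically and used at equal doses, so they should carry similar contaminants, and the mutant does nothing even at 0.1 nM, which is only about 11 ng/mL of protein. Endotoxin is therefore an unlikely explanation. The mutant also shows that simply encountering this foreign protein is insufficient, while the serum and GM-CSF are common to every culture.

What distinguishes the responding cultures is catalytic activity. CNF1 deamidates a glutamine in Rho, Rac and Cdc42, holding these GTPases in their active state and promoting signalling through pathways such as NF-κB. The joint rise in CD83, CD86 and HLA-DR is the characteristic surface change of a maturing dendritic cell. CNF1 thus induces dose-dependent phenotypic maturation of monocyte-derived dendritic cells, and it does so through its enzymatic activity.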